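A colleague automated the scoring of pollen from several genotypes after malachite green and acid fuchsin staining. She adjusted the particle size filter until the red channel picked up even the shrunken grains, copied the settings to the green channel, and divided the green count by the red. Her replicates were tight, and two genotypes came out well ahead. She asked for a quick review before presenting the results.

The step to revisit is copying the size filter. Certain genotypes have balloon-like, fuchsin-stained blobs on their viable grains, probably cytoplasm forced out during staining. A filter tuned for shrunken grains can accept these in green, while the red total stays unchanged. One counted blob for every five viable grains would make a true 60% read as 72%. Tight replicates offer no protection, because the same genotype can produce blobs on every slide.

She should keep her red setting and choose the green minimum afresh. To do so, she should measure unmistakably viable grains across the genotypes and place the limit slightly below the smallest. Shrunken grains will still enter the total through red.

Next, she should rerun the images and inspect the objects that drop out, particularly in her two leaders. These should be blobs, and whatever remains should be whole grains with red counterparts. Blobs too large to filter call for manual scoring. Finally, each genotype needs its own comparison with hand counts, since a good overall correlation can conceal one inflated entry.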